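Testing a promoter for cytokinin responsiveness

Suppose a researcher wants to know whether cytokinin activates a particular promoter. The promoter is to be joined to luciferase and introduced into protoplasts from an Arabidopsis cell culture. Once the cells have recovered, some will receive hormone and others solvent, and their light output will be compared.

The recovery period should be short. Transfect in the morning, add luciferin after 6 hours, and apply hormone or solvent an hour later. Compare the integrated signals as a ratio and as a difference.

Waiting overnight is tempting because it yields more light. For ARR5p::LUCm3 in cultured protoplasts, however, it abolishes most of the response relative to background, making a responsive promoter seem unresponsive. With another promoter or culture, begin at 6 hours, and accept a negative only after comparing 6-hour, 8-hour and overnight rests within one batch.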